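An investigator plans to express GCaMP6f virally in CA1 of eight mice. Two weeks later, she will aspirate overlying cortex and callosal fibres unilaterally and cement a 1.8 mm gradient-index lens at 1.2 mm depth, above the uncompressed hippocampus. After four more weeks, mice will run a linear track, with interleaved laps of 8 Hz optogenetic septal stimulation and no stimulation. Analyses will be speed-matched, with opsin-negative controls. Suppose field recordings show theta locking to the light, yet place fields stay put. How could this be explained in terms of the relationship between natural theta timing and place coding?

The rhythm begins with septal input travelling through the fimbria and fornix, so the first question is whether surgery has already disturbed it. To undermine your result, the implant would have to substantially disconnect or injure the imaged CA1. Unilateral removal of overlying cortex and callosal fibres spares the main septal route, and the hippocampus is uncompressed and has four weeks to recover. A seriously abnormal baseline is therefore unlikely, and ordinary running theta and place fields on unstimulated laps would support that directly.

Next, septal drive becomes synaptic current, which dominates the field recording. Light can also produce an electrode artefact at 8 Hz, but this would appear in your opsin-negative mice, so locking confined to opsin-expressing animals indicates real pacing.

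Finally, synaptic input becomes spikes, calcium and a map of fluorescence against position. Fine timing gets left behind here, because GCaMP6f transients last a few hundred milliseconds while a theta cycle lasts 125 ms. Spikes could shift phase considerably without changing the map, or retain some timing structure despite the imposed rhythm. This limits claims about phase precession and theta sequences, but does not prevent you from detecting fields that move or disappear.

The likeliest explanation is that where a cell fires and when it fires within a theta cycle are largely separable. Spatially tuned CA3 and entorhinal inputs, anchored by landmarks, self-motion and established synaptic weights, determine which cells are excited at each location. Septal pacing mainly organises when those excited cells fire. Imposing 8 Hz replaces the natural, behaviour-dependent timing, but the animal still passes through several cycles per field while receiving the same spatial input. You can reasonably conclude that expressing established CA1 place fields does not require natural theta timing, while leaving open its role in spike sequences, learning new maps and memory.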